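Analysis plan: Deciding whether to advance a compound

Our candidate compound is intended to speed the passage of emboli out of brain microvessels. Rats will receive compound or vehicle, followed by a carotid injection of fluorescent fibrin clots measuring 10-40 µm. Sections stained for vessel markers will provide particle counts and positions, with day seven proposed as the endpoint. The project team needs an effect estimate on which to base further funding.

The natural first analysis would compare the percentage of clots outside vessels on day seven. However, rats can clear such clots within 24 hours. Both arms could be empty, leaving the percentage undefined and an active compound looking useless.

The funding endpoint will therefore use a low dose of 15-25 µm polystyrene beads. For each rat, we will divide the beads leaving or outside vessels by all beads scored, then report the difference between arms with its confidence interval. Sample size calculations will assume a vehicle value of roughly half at day seven. This result will apply to non-degradable particles only.

Fibrin will be assessed separately. Because evidence on its clearance is limited, we will pilot our preparation at 0, 1, 3, 6 and 24 hours with differently colored beads co-injected. The fraction remaining is the clot-to-bead ratio divided by its value at time zero, although fragmentation can inflate it. The arms will be compared while enough clots remain to score. Throughout, rats with few or no beads will be excluded as failed injections.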